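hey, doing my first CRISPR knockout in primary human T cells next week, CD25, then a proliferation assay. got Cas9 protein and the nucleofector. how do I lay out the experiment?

I'd activate, electroporate Cas9 RNPs, rest the cells, then restimulate for the assay, about two weeks in all. Order two or three synthetic sgRNAs against early IL2RA exons now. Your main comparison is a control guide that cuts somewhere harmless, such as AAVS1, plus some unpulsed cells to judge toxicity. Aim for three donors, each with every condition.

On day 0, isolate T cells and activate with CD3/CD28 beads at 1:1 in about 100 U/ml IL-2. On day 2 or 3, remove the beads. For each reaction, mix 40 pmol Cas9 with 100 pmol sgRNA for 15 minutes at room temperature, then add a million cells in 20 µl P3 buffer. On a Lonza 4D, use EO-115 or EH-115. Work quickly, since cells dislike sitting in the buffer, add warm medium straight after the pulse, and let them recover for 15 minutes at 37°C before moving them.

Expand in IL-2 at around a million cells per ml. On day 6 or 7, stain for CD25 and save DNA for Sanger sequencing and ICE or TIDE analysis. CD25 falls as cells rest, so check an aliquot restimulated overnight. Hope for at least 80% loss, and pool guides if singles fall short. If the knockouts expand poorly, grow all groups in IL-7 and IL-15 at 5 ng/ml each.

Around day 9, wash and rest overnight without cytokine. Label with CellTrace Violet and plate 50,000 cells per round-bottom well in triplicate. Include unstimulated wells, then weak restimulation (about one bead per five cells) with 0, 1, 10, 100 and 1,000 U/ml IL-2, plus IL-15 as a CD25-independent control. Read after four days with a viability dye and CD25 stain, so you can gate out unedited cells.

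The titration matters most. Expect the defect at low IL-2, because high doses signal through the beta and gamma chains without CD25 and can make a good knockout look normal.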